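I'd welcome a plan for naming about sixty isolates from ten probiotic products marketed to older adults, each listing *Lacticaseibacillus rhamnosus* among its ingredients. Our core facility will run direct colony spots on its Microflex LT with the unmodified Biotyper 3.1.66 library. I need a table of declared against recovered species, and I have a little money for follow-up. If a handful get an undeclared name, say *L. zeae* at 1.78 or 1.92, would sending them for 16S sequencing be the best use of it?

Spend the money on species-specific PCR, since 16S does not reliably tell these species apart. On your facility's setup, most *L. rhamnosus* from supplements is named correctly, but some isolates are returned as *L. zeae* at 1.700–1.999, with *L. rhamnosus* nowhere among the leading hits. Copying those names into your table would add an undeclared species and could erase a declared one.

1. Pencil in every such isolate as probable *L. rhamnosus*.
2. Regrow it anaerobically on MRS for 72 h at 37°C, digest the cells with lysozyme and mutanolysin, and extract DNA.
3. Run the *L. rhamnosus* PCR first, using primers PrI/RhaII under their published conditions, with positive and negative controls. *L. zeae* gives no product.
4. Test any negative whose DNA is amplifiable for *L. casei* and *L. paracasei*, leaving real *L. zeae* open as a possibility.

You should see a band for nearly every isolate. Put those through a second *L. rhamnosus*-specific PCR to confirm them, then enter them in the recovered column as *L. rhamnosus*.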